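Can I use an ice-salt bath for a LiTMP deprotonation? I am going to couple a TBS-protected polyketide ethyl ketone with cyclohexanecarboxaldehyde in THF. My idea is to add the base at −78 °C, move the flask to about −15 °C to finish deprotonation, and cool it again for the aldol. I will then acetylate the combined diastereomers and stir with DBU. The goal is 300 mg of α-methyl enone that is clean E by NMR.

Use a −50 °C bath instead, and put a probe in the solution. With this class of ketone and a saturated aldehyde, forming the enolate above −30 °C gives an enone of around 3:1 E/Z. Stopping at −50 °C gives excellent E selectivity. It is tempting to think that DBU will sort out the geometry two steps later, but the difference survives elimination. Nor is there any assurance that cooling again before the aldol cancels the warming.

Introduce the LiTMP (2 equivalents) dropwise at −78 °C and allow 30 minutes, followed by 20 minutes at −50 °C. Go back to −78 °C, add your aldehyde (1.5 equivalents) dropwise, and quench with aqueous bicarbonate 2 hours later. Chromatograph, then acetylate and eliminate the pooled adducts as planned.

Only a handful of examples support the ratio, and −50 °C is not a proven optimum. Before committing your stock, try this schedule and your ice-salt version side by side on a small scale, with everything else equal. Read E/Z from the crude NMR after DBU. If ice-salt gives more Z, make the full 300 mg by the cold schedule.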